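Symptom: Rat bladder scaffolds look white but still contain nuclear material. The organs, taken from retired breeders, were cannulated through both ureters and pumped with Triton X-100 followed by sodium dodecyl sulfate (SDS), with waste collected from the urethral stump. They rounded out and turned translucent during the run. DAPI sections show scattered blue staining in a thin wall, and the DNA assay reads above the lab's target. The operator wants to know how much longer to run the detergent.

Fix the drainage before adding time. On the next batch, cut off the apex of each bladder so that fluid runs straight out.

With the urethra as its only exit, the bladder fills. This looks as though it should help detergent penetrate, but expect two to three times more residual DNA, a thinner wall, and the loss of half or more of the collagen and glycosaminoglycans. Longer SDS treatment of a filled organ removes little extra DNA and strips more glycosaminoglycans. Stretching and DNA settling back from pooled fluid are the suspected causes, although neither is confirmed.

1. Harvest the bladder with both ureters. Freeze it at −80°C for at least 24 hours and thaw it at room temperature.
2. Remove the apex.
3. Connect both ureters to the pump with 26-gauge needles, adding no backpressure at the outlet.
4. Pump at 3 ml/min. Clear or widen the opening whenever you see swelling or pooling.
5. Run 1% Triton X-100 for 6 hours, deionized water for 1 hour, and 1% SDS for 2 hours.
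6. Rinse with deionized water for 24 hours.
7. Compare DNA, collagen, glycosaminoglycans, DAPI staining and wall thickness with native bladder. Look for no visible nuclear material and near-native matrix and thickness.
8. Once drainage is good, choose the shortest SDS exposure that clears nuclei. Swapping an hour of SDS for Triton can leave more DNA without sparing matrix.
9. Measure dry weight, since the usual DNA limit of 50 ng/mg refers to dry tissue. Divide wet-weight content by (1 − water fraction), and consider a nuclease step if the result is too high.
10. Test a scaffold extract for cytotoxicity before seeding.

The evidence is limited to rat bladders at one flow rate, so confirm the fix in a pilot. If you need a closed organ, validate another way to drain it freely.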